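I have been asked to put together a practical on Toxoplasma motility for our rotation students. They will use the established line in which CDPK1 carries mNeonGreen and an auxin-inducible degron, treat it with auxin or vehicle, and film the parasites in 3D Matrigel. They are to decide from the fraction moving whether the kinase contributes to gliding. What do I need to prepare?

My one worry would be a line so impaired before induction that auxin has no visible effect. That happens with this fluorescent degron on CDPK2A, where an HA version reveals the gliding response. But our kinase is CDPK1, and the same tag leaves its response visible. A drop with auxin will support a role in gliding, and rebuilding would gain me nothing. I will keep the line, confirm depletion after 3 hours in 500 µM IAA, and have the students compare auxin with vehicle across three biological replicates.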